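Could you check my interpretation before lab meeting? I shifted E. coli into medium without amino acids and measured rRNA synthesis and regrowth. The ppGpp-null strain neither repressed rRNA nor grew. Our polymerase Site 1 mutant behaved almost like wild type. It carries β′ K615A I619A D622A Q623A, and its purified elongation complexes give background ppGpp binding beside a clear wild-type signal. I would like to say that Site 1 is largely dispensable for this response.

The natural first move is to compare the mutant with both controls and accept the result, and here that is right. A weak phenotype can mislead when an allele spares guanine recognition, as β′ R362A R417A K615A with ωΔ2–5 does, because ppGpp might still bind. Your substitutions remove that recognition, and you have confirmed the binding defect. Normalize rRNA synthesis to each strain's unstarved value, plot regrowth, and give confidence intervals from independent cultures. Report Site 1 as largely dispensable for the starvation response you tested.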